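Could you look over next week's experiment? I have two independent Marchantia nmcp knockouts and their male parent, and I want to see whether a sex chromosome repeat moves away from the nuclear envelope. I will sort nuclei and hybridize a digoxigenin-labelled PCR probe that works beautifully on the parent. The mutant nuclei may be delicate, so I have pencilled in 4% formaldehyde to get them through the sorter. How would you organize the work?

Start all three lines at 0.1% formaldehyde, using 250 µL of 16% stock in 40 mL total, for thirty minutes under vacuum. Stronger fixation can leave these knockouts without signal even when the parent works and the target is highly repeated. Because 0.1% is only a working value, also try 0.3% and 1% on every line. Count the fraction of intact nuclei with signal, and choose one concentration that detects well across lines while preserving nuclear outlines and the parent's compact, peripheral spot. Then measure distances, reporting detection rates alongside them.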